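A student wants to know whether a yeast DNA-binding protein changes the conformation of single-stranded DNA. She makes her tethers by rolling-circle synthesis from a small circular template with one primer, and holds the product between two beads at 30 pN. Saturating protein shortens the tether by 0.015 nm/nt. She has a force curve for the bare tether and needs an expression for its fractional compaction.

A strand of N nucleotides at force F has extension Nx(F). In force-melted duplex, protein can couple the leftover complement to that strand, dividing the tension and shortening the tether by N[x(F) − x(F/2)] without compaction.

Rolling-circle synthesis with one primer makes no long complement. Her strand therefore bears all 30 pN before and after binding, and the ordinary subtraction holds:

Δx = x_bare(30) − x_bound(30).

Fractional compaction is Δx/x_bare(30). With a typical bare extension of 0.53 nm/nt, this is about 3%. She can report it as a conformational change at that force.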